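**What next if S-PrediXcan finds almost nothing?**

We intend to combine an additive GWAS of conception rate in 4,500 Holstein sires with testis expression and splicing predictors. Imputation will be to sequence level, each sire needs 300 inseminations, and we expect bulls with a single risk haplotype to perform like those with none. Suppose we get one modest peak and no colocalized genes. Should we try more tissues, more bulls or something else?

**Best answer**

You expect nothing to happen until a threshold is crossed, yet your first step measures a steady gradient. That mismatch discards evidence, and any later analysis that sees only the summary cannot get it back.

The threshold in your case is the second risk haplotype. At an allele frequency of 0.2, a locus worth a chi-square near 60 in a homozygote test would give about 20 additively, below the roughly 30 needed for genome-wide significance. An empty list would then say little about whether splicing matters. New tissues would be paired with the same weak scan, and compensating with animals would take about three times as many.

Reanalyse the bulls you have, and put recessive GWAS statistics into S-PrediXcan and colocalization. It sounds incompatible with predictors built on dosage, but the same haplotype can alter RNA additively and fertility recessively. Support comes from just one breed, so regard the gene P values as rough.

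Run both recessive codings, 1/0/0 and 0/0/1, and choose the smaller P value variant by variant, changing the sign when 1/0/0 wins. If the peaks grow, pass on these statistics without filtering by significance. Test splicing as well as expression, and check for inflation between peaks. Finally, run coloc.abf within ±5 Mb of peaks with P < 5×10⁻⁸, keeping significant genes whose PP.H4 exceeds 0.8.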